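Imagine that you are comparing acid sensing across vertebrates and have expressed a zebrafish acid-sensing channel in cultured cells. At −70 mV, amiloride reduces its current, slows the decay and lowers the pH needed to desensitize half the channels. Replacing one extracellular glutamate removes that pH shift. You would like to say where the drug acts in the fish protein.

Before calling that glutamate a binding site, examine the mutant without drug, because altered gating alone can erase a shift. Then take wild type to +50 mV and remeasure block, decay and the desensitization midpoint, with and without amiloride. Why all three? In ASIC3, positive voltage relieves block and almost abolishes the shift, yet decay remains slowed. Watching decay alone would fool you. Effects that weaken with block point toward the pore, and those that persist point outside the membrane field. Your fish channel may differ, so test each one.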